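A plant biologist naturally assumes that a blot band which vanishes with reductant is a disulfide-linked complex. Near 50 kDa in leaf extracts, however, it may be nonspecific signal, probably on Rubisco, that strengthens without reductant for unknown reasons. A plant lacking the target protein provides the test.

Our protein users face a related ambiguity. A compact or dissociating assembly of six subunits can elute from a size-exclusion column as though it had four, agreeing nicely with a published structure. In both examples, a signal in the anticipated place gets the anticipated name without independent evidence.

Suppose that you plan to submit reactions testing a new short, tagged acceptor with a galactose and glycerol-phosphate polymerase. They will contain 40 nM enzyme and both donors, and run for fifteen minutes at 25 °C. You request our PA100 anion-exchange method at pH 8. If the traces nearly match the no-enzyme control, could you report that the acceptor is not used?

That report would rest on one retention time in a sample that may contain close relatives. Whenever relatives overlap, the expected one is credited with the whole signal. Your apparent leftover acceptor is like the apparent four-subunit protein: it could be something larger. You might therefore abandon a good substrate.

On this column, adding galactose causes earlier elution and adding glycerol-phosphate causes later elution. Short acceptors can gain five or more repeats with hardly any net shift. Please run a 25% polyacrylamide gel with unreacted acceptor, no-acceptor and single-donor controls, and use fluorescence where possible before staining with Alcian blue and silver. An acceptor-dependent ladder distinct from those controls shows extension. We can support it by HPLC in two ways: supply only the donor that the acceptor's end requires, to test one transfer, or incubate overnight with a hundredfold donor excess, to look for late polymer.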